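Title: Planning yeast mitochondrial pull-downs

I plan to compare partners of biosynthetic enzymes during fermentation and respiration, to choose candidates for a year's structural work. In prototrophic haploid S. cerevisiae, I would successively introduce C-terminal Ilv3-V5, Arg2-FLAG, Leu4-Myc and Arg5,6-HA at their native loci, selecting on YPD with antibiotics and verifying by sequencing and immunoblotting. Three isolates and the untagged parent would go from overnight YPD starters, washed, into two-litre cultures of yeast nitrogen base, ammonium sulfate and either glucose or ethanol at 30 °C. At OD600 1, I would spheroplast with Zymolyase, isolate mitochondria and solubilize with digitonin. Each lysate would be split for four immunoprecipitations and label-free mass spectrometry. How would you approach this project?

We are relying on the untagged parent to represent the same cells without the epitopes, so let us check whether it would. Ethanol changes mitochondrial abundance and background binding, but growing the parent on both carbon sources covers much of that. Spheroplasting may disturb transient contacts, although stable complexes suited to structural work should generally survive it and digitonin. Minimal medium is appropriate because it keeps these pathways in use.

However, the strains are built on YPD, which supplies arginine and branched-chain amino acids. A tag could cripple an enzyme while sequencing and immunoblotting look perfect. Complete loss of Ilv3 or the arginine enzymes would become obvious in the large cultures, but partial loss could still allow growth to OD600 1 with an amino acid starvation response that the parent lacks. All three isolates would share it, and its severity could differ between glucose and ethanol, imitating regulated binding. Two tags also sit in the arginine pathway, so mild defects could combine. Leu4 damage could be masked by Leu9.

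There is also the question of what each tag captures. Arg5,6 is cleaved in mitochondria into an N-terminal kinase, Arg6, and a C-terminal reductase, Arg5. HA will therefore follow the reductase, whereas Arg2 associates with the kinase. That pull-down remains useful, and Arg2-FLAG should recover the kinase, but the two are not reciprocal tests.

I would proceed with two precautions. First, after each tagging step, compare growth rates with the parent in both minimal media, with and without the relevant amino acids, testing Leu4-Myc in a leu9 deletion and relocating any tag that causes a defect. Second, interpret the HA results as partners of mature Arg5 only. I am confident that the present checks could miss an impaired enzyme, though much less sure that any particular tag will cause one.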